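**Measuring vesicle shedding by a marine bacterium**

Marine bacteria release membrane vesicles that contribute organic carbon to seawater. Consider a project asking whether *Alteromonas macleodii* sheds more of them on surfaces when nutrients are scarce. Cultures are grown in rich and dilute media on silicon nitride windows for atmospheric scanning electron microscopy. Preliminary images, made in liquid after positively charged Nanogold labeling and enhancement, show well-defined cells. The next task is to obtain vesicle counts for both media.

Well-defined cells do not guarantee detectable vesicles. Gold alone leaves vesicles indistinct, probably because their small surfaces carry too little metal, so counts can run low and conceal a nutritional effect. The essential addition is a membrane counterstain, the modified NCMIR method. Osmium binds lipid, thiocarbohydrazide attaches further osmium, and uranium and lead strengthen the signal.

Set aside two days and use a fume hood. Work at room temperature except where indicated. Follow steps 2, 3 and 5–9 with distilled water washes, initially three of three minutes each.

1. Fix for 30 minutes with 1% paraformaldehyde and 3.5% glutaraldehyde in 0.1 M phosphate (pH 7.4), and rinse.
2. Add 6 µM positively charged 1.4 nm Nanogold for 20 minutes.
3. Enhance the gold for 10 minutes.
4. Rinse in 0.15 M cacodylate with 2 mM calcium chloride (pH 7.4).
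5. Stain for 20 minutes with 2% osmium tetroxide and 1.5% potassium ferricyanide in the same buffer.
6. Treat with filtered 1% thiocarbohydrazide for 20 minutes.
7. Stain with 2% aqueous osmium tetroxide for 30 minutes.
8. Incubate overnight at 4 °C in 2% aqueous uranyl acetate.
9. Finish with 0.4% lead citrate for 2 minutes.
10. Image under roughly 10 mg/mL glucose, a radical scavenger, at 30 kV and up to about 20,000×.

Support for this stain is qualitative and limited to one species, and its detection efficiency is unknown. For *Alteromonas*, therefore, examine purified vesicles with and without counterstaining. Stain each medium without cells to identify precipitates, and verify budding by negative-stain TEM.

Express counts per cell and per 100 µm². They cover only material retained within about 2–3 µm of the window, so estimating total release into the water also requires measuring the supernatant.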